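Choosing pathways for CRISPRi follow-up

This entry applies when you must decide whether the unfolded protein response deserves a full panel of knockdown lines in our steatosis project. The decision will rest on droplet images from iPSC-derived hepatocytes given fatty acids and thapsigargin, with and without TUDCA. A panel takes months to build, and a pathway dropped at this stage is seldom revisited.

The natural first move is to try TUDCA against the fattiest condition and drop the pathway if nothing changes. That can discard a good lead. TUDCA lowers lipid at 0–50 µM palmitate but leaves it unchanged at 200 µM, a pattern established in one iPSC-derived line.

1. Base the decision on 0 and 50 µM palmitate, where rescue is visible. Accept losing half to two-thirds of the signal. With a new line, run your usual load too, because thresholds may shift.
2. Supply 25 µM oleate with the 1 µM thapsigargin, since the stressor alone yields little fat.
3. Add 500 µM TUDCA or vehicle beforehand, so that it is present when stress begins.
4. Run fatty-acid-only wells at each load to isolate thapsigargin's share, plus carrier and thapsigargin-only baselines. Match albumin, which governs fatty acid availability.
5. Measure lipid per cell at 18 hours, counting nuclei to catch cell loss.
6. If TUDCA rescues, try an unrelated chaperone or one pilot knockdown, because a single compound cannot establish mechanism. Commission the panel when that also reduces lipid and stress markers.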